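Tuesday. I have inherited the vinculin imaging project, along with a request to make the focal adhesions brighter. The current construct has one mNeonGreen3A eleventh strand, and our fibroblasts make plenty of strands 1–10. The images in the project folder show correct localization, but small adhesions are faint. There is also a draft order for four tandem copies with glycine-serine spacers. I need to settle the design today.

I shouldn't order this as drafted. Four native strands would give me only about a third more light, probably because they cling to one another. I'll keep the spacers but cut the dispensable final aspartate and two methionines from every repeat. Then I'll try ending each with one or two aspartates for repulsion, with and without tyrosine replacing phenylalanine 12.

The sticking is only predicted, so measurement must decide. A lone strand has no neighboring repeat to stick to, which means I must compare complete arrays against the native array, normalized for expression.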